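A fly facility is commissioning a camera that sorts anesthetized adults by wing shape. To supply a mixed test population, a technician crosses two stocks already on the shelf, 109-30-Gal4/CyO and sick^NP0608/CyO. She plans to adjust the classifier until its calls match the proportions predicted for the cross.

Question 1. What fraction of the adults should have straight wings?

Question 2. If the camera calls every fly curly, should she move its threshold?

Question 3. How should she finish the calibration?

Answer 1. Expect about zero. The usual one third assumes that flies without CyO survive. However, the follicle stem cell driver 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so these flies have two mutant copies.

Answer 2. No. Forcing one third would teach the camera to mislabel curly flies. She should check by eye, since rare straight-winged survivors have not been ruled out.

Answer 3. She should mix known numbers of curly and wild-type flies. Repeating the cross will not supply the missing class.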